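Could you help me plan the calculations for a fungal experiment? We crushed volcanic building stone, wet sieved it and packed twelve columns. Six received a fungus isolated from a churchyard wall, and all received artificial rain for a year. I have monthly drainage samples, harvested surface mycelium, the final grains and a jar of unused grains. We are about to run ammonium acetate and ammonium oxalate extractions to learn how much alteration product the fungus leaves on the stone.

The natural first move is to subtract the yield of the unused grains from that of the colonized grains. That assumes the stone's own contribution stays constant. However, freshly crushed stone can yield more than weathered stone, even after wet sieving. The subtraction gives new products minus lost initial extractability, and it can be negative while products are accumulating. Fresh faces, cracks and clinging fines are the likely cause, although that explanation is inferred.

1. Extract unused, inoculated and uninoculated grains identically, with reagent blanks. For each element, the pool in moles is (extract molarity − blank molarity) × extract volume in litres × column dry mass / subsample dry mass.

2. Show starting and final values together as acetate-extractable and oxalate-extractable amounts. Label their difference a net change in extractability.

3. Make your main result the mean final pool of the inoculated columns minus that of the uninoculated columns, with a confidence interval. Both groups had a year of rain, so this is the fair comparison. It measures the relative effect of the fungus and cannot give the absolute amount of alteration product.

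4. Sum concentration × drainage volume over the year, subtract inputs and add uptake into mycelium. Report this separately as minimum release, and never add a negative extraction difference to it.

5. Plot drainage chemistry against time. An early pulse would be consistent with loss of highly reactive material. In a future run, grains collected after that pulse might make a better baseline, but this is untested and would miss early precipitates.

6. Compare extract element ratios with those of the stone's minerals and glass, and inspect grains for coatings. Supersaturated drainage alone does not establish precipitation. Without independent evidence, report secondary formation as unresolved and treat the final pools as upper bounds on the secondary material these reagents recover.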